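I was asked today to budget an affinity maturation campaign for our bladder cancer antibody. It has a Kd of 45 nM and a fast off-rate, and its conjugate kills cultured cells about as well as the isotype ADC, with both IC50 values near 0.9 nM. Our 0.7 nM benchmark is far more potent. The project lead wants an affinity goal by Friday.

I cannot yet say that this antibody needs improving. Occupancy at the isotype IC50 is only 0.9/(0.9 + 45), about 2%, so background killing masks its activity. With less trapping near vessels and slower clearance, it might beat the benchmark in tumors. If the conjugate binds specifically and internalizes, I will compare it with benchmark and isotype in xenografts, matching molar dose and loading and stepping down threefold. I will follow blood levels for at least three weeks and regrowth for six to seven. Durable low-dose control will tell me whether maturation deserves funding.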